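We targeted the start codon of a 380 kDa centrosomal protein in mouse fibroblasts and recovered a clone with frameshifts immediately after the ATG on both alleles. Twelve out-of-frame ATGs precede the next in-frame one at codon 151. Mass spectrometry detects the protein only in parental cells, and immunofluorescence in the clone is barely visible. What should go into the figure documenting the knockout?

The essential panel compares your clone with an independent null, because that barely visible staining may be protein. Edits like yours can permit downstream initiation despite many intervening ATGs, and discovery mass spectrometry can overlook the product. Up to about 10% may remain, though that estimate comes from just one protein and is no universal limit.

1. Show qRT-PCR results. Preserved mRNA makes continued translation plausible.
2. Diagram the epitopes and domains from codon 151 onward. Losing 150 codons removes only about 17 kDa, so a band could appear unshifted.
3. Check with several antibodies whether the signal is centrosomal.
4. Remove the entire gene in another clone, verifying the locus structure and absence of transcript.
5. Stain all three lines together, including overexposed views of the cells that normally stain brightest.
6. Report (M − N)/(W − N), using unsaturated means for your mutant, the null and wild type, respectively.

If mutant and null match across replicates, call the signal background. Without a null, subtract only a no-primary control and describe strongly reduced expression with possible residual protein.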